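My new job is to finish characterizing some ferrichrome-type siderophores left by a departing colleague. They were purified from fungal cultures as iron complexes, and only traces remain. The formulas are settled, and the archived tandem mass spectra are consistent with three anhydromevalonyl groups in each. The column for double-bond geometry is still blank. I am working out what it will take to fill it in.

These files come from spraying the compounds as isolated, with iron bound, and in that state cis and trans look alike. Reprocessing won't help, but I shouldn't need degradation either. I will demetallate small portions with 8-hydroxyquinoline and record MS/MS of each protonated ligand. Trans should prominently eject an internal hydroxyornithine, 130.074 Da, while holding on to its three acyl groups. Cis should mostly shed those groups in turn, 112.052 Da apiece. I mustn't count its minor 130.063 Da loss as hydroxyornithine. Since the rule is lightly tested, I'll compare doubtful cases with authentic compounds.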